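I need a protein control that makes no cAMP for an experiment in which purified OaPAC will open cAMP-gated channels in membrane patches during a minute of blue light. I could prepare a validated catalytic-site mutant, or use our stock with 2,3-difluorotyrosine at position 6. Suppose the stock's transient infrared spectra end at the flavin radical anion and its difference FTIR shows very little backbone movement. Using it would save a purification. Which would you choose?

Prepare the catalytic-site mutant. That difluorotyrosine variant has near-wild-type catalytic efficiency in vitro under continuous light, despite looking stalled after a flash. Your supposed negative control could make cAMP and open the channels, leading you to blame a real response on a light artifact.

Weak FTIR backbone signals do not establish inactivity. Why the spectra and catalysis disagree is still an open question, but you needn't settle it to choose a control. Such variants can also retain some activity in darkness, which could raise your baseline before the lamp comes on.

Before patching, measure cAMP production at saturating ATP for your chosen control, wild type and a sample without enzyme. Do this in darkness and under the sustained illumination you will use on the rig. If you ever consider another tyrosine analogue, give it the same test. Even a slight flavin red shift in steady light would warn that it may work, though that clue has limited support.

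Use the catalytic-site mutant, once your batch stays at blank level while wild type responds.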